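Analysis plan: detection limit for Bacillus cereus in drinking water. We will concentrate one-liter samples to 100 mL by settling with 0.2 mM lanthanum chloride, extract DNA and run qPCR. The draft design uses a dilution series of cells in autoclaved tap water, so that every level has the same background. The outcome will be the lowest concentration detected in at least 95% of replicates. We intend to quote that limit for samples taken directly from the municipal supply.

The dilution series will be prepared in non-autoclaved municipal water, and the concentration protocol will be chosen in that water first. Lanthanum alone can capture most cells after autoclaving and about a tenth or less without it. A tenth of the cells in a tenth of the volume is no enrichment, so the draft design could promise a limit several times better than real samples allow.

**Protocol selection.** Four fresh liters will each receive about 10⁶ CFU of B. cereus. Two will receive 20 mM sodium bicarbonate (1.68 g per liter), after which all four will receive 0.2 mM LaCl₃. We will mix for 20 minutes, allow one hour of settling, remove the upper 900 mL and homogenize the lower 100 mL. DNA from both phases will be quantified by qPCR.

**Calculation.** With F and S as copies per mL of floc phase and supernatant, capture will be 100F / (100F + 900S). We will report each duplicate separately. This quantity describes how the target divides between phases and will not be presented as absolute recovery.

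**Expectation.** With bicarbonate, about 80% or more of B. cereus should lie in the floc at this spike level. It remains open whether supplies of different alkalinity benefit equally, which is why both arms are included.

**Detection limit.** Capture is less predictable at low counts, so we will not extrapolate from the high spike. Replicate liters of fresh water at each dilution, with unspiked blanks, will pass through the entire selected workflow to find the lowest level meeting the 95% criterion.

**Decision rule.** We will select lanthanum alone if it captures more than 60%. We will select bicarbonate if it clearly raises capture from around 10%. If neither arm supports the required limit, we will replace the concentration method before running the full series.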